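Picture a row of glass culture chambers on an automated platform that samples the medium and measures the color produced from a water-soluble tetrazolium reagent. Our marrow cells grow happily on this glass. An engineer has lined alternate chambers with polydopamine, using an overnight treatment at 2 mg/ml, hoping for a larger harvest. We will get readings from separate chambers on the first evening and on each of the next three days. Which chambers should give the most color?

Many of you will vote for the sticky ones, and for about twelve hours you should be right, because more cells take hold. But then those cells have to multiply, and sitting on polydopamine slows their division. The glass was already good enough, so the bare chambers catch up. From 24 to 72 hours, expect them to be ahead, even while both populations grow.

Have we poisoned anything? Color alone cannot tell you. Nor can you dismiss the effect because free polydopamine leaves cells untroubled, since the slowing depends on touching the coated surface.

So here is what you do. Seed sparsely, subtract readings from matching empty chambers, and plot coated over bare at each time. Watch for that ratio to pass below one. Next, and this matters most for interpretation, measure DNA and divide color by cell number. If that quotient is unchanged, you simply have fewer cells working equally hard. Pulse with EdU to see whether fewer are copying their DNA.

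I should add that the literature is divided here, so run a small trial before coating every chamber.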